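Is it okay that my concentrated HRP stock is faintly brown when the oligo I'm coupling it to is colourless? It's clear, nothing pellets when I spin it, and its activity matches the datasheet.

Yes, that is exactly how it should look. HRP contains a heme group, which makes concentrated solutions amber to reddish brown, while unlabelled DNA absorbs in the ultraviolet and looks colourless. With a clear solution, no pellet and the expected activity, you can go ahead with the coupling.

The colour is useful, too. The heme absorbs at 403 nm, where an unlabelled oligo does not, so you can measure HRP concentration even after coupling, using an extinction coefficient of about 102,000 per molar per centimetre. That is more reliable than A280, which the DNA will dominate. Take a spectrum of the stock now, so that you can later subtract HRP's contribution at 260 nm and estimate the number of oligos per enzyme once the free oligo is removed.

Keep azide out of your buffers because it inhibits HRP, and avoid Tris or glycine during any NHS ester step because they compete for the linker. The colour will fade or disappear as you dilute the conjugate, which is also normal.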